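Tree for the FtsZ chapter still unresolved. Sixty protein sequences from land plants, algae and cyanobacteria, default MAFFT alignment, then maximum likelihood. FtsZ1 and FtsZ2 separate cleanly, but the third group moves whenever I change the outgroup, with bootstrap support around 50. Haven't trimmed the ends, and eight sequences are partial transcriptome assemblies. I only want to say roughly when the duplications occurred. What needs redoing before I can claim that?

I need to redo the alignment and test the rooting first. For a rough date, I only need to place each duplication between lineage splits, so I can skip a molecular clock. Support around 50 can't place the third group, presumably FtsZ3.

1. I'll set aside the eight partial sequences and remove redundant isoforms. Transit peptides and variable C-terminal tails are the likeliest source of noise, so I'll cut to the conserved core of roughly 300 residues, realign with MAFFT L-INS-i, trim lightly with trimAl and inspect the result.
2. I'll check that the sampling brackets the duplications, with glaucophytes, red algae, chlorophytes, several streptophyte algae, bryophytes, lycophytes, ferns and seed plants. Genomes are preferable, because absence from a transcriptome doesn't establish loss.
3. I'll rerun in IQ-TREE with ModelFinder, 1,000 ultrafast bootstraps and 1,000 SH-aLRT replicates, looking for at least 95 and 80 respectively. A second run with LG+C20+F+G will help reveal long-branch attraction.
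4. I'll compare trees with no outgroup and with several short-branched cyanobacteria, including Gloeomargarita. If the ingroup is well supported alone but shifts when they are added, rooting is the problem. If it stays weak, the core probably lacks enough signal.
5. I'll add the partials back with MAFFT --addfragments, keeping those that cover at least half the core, and see whether anything moves.
6. I'll compare the competing placements with an AU test and reconcile each surviving tree with the accepted species tree. A duplication predates the last common ancestor of the lineages that inherited both copies, while its older bound is softer because copies can be lost.

If chlorophyte and land plant sequences fall within both FtsZ1 and FtsZ2, I can already say that this duplication predates the split between chlorophytes and streptophytes. If the third group holds together but still wanders, I'll give its minimum age from the lineages it contains, using published divergence dates, and report its origin as unresolved. That is enough for the chapter.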